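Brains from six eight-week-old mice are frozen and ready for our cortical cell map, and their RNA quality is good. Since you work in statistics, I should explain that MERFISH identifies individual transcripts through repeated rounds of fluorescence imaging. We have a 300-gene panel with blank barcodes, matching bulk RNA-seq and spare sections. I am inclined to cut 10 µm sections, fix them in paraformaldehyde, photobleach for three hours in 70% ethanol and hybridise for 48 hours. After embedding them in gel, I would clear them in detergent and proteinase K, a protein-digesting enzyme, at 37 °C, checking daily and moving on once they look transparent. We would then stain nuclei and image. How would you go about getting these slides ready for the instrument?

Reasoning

Since each transcript is called from a pattern of spots across imaging rounds, anything else that glows could imitate or obscure it. In brain, the obvious candidate is lipofuscin, a fluorescent deposit of oxidised protein and lipid that resists digestion. It accumulates with age, however, and eight-week-old mouse cortex has very little. Three hours of bleaching should reduce the remaining background. A granule glowing in every round also fits poorly to a barcode that requires mostly dark readings, and the blank barcodes will estimate how often accidental calls get through.

Next we might wonder whether a transparent section is really cleared, since leftover protein and lipid can bind probes without looking cloudy. But 10 µm is roughly one cell body thick, so enzyme and detergent have little distance to travel, and young cortex has little collagen to resist them. Digestion should be largely complete by the first daily check, making transparency a reasonable endpoint for this tissue.

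Could we instead lose real transcripts along the way? The RNA starts in good condition, and bleaching takes place after fixation, in ethanol, where RNA-degrading enzymes work poorly. By the time we digest the proteins, the usual embedding chemistry has anchored the RNA to the gel, and proteinase K destroys those enzymes too. Stopping at transparency keeps the warm incubation short. The bulk RNA-seq would expose distorted relative abundances, while a general loss would appear as low counts per cell, with spare sections available for a repeat.

That leaves uneven probe access, which could make a region seem to express less than it does. Ethanol permeabilises the membranes, though, and 48 hours is ample for short probes to cross so thin a section and bind, so we have little reason to expect artificial gaps in the map.

We can be fairly confident that this preparation suits these brains. We should section, fix, bleach, hybridise, embed and clear just as proposed, then stain the nuclei and image.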